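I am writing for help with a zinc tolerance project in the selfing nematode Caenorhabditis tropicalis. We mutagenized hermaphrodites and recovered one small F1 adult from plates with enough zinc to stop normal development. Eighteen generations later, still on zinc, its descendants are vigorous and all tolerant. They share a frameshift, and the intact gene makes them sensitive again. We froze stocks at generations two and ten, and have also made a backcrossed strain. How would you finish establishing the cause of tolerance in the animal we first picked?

Lines like yours begin with an animal heterozygous for many new mutations, which selfing and selection then fix or discard. Sometimes two recessive loss-of-function alleles in one pathway protect that animal together. If one is sufficient when homozygous, it takes over, and the other is no longer needed. Should that partner be lethal or sterile when homozygous, it tends to disappear. Sequencing your present worms could therefore give a tidy, rescuable, one-gene answer that does not explain the founder.

I would proceed in this order, and the first two steps matter most.

1. Thaw generation two, save DNA immediately and sequence it beside the parent. Extra passages risk further loss. Use the later and backcrossed stocks only for comparison, and keep variants they lack.

2. Accept both heterozygous and homozygous calls, without demanding fractions near one half, since a partner may already be dwindling. Include missense, nonsense, splice and frameshift changes. Leave essential genes in, and do not presume gain of function.

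3. Narrow the candidates by mapping, then knock each down in wild type on zinc, after confirming that your RNAi delivery works in this species. Carry on after the frameshifted gene scores. Incomplete knockdown may uncover an essential gene, whereas no effect proves nothing.

4. Engineer the frameshift into the parent and test one copy and two. If knockdown mimics tolerance, your rescue suggests that one copy will fail, leaving a partner to find. If one copy reproduces the founder's tolerance, stop searching.

5. Cross to obtain double heterozygotes, and plate them beside each single heterozygote at the original zinc concentration. Use large numbers and look for small, sickly survivors. Growth of the doubles alone supports an interaction.

6. Hold any lethal or sterile allele over a balancer, or genotype carriers every generation if none is available. Confirm its presence after each thaw.

Support for this scenario is thin, and true dominant alleles do occur, so let step four decide which applies to your line.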